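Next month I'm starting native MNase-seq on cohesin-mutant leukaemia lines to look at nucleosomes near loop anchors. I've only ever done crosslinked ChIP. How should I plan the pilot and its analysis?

Build the pilot around an MNase titration in one mutant line and its closest control, ideally isogenic, with two independent cultures each. Matching digestion is the main challenge, because unequal digests can look like a genotype effect.

Unlike with crosslinked ChIP, nucleosomes can still move, so use fresh, healthy cells and work quickly on ice. Release nuclei with about 0.1% NP-40 plus protease inhibitors, check them under the microscope and count them. Digest a million per tube with 1–2 mM calcium for ten minutes at 37 °C, trying five or six threefold enzyme dilutions and a tube without enzyme. Units differ between suppliers, so centre the series on your supplier's recommendation. Stop with excess EGTA, treat with RNase and then SDS and proteinase K, and purify the whole reaction.

Aim for about 70–80% mononucleosomes with a faint dinucleosome band, and keep a lighter digest too. Match samples by their traces, even if that takes different doses. Make libraries with few PCR cycles and a cleanup that retains short fragments, which carry CTCF footprints. Around 30–50 million pairs of 50 bp reads each is enough for averaged profiles, whereas individual loci need several hundred million.

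Loop anchors are too coarse to centre on, so use CTCF motifs within ChIP peaks at anchors from published Hi-C in a similar line. Align with Bowtie2, plot fragment midpoints over 1 kb either side of oriented motifs, and compare with similarly strong CTCF sites outside anchors. Start with 130–180 bp fragments for the main digest. In the lighter one, bound CTCF sites can yield central fragments of about 122–137 bp that pass for ordinary nucleosomes, so track those separately and use about 162–188 bp for the flanks. This varies between protocols, so set the limits for each digest by plotting length against distance from the motif, and apply them to both genotypes. Measure central depletion, spacing and array amplitude per replicate, normalising to the outer flanks to reduce copy number effects.

Scale up to three replicates once the control shows clear arrays and the cultures agree. Expect subtle differences, since CTCF can position nucleosomes without cohesin, and run CTCF and RAD21 ChIP alongside to interpret them. If the central signal changes, add H3 ChIP on both digests, since it may reflect fragile nucleosomes as well as CTCF. If nuclei prove too fragile, fix lightly and retitrate. If your real question is whether the loops change, choose Micro-C.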